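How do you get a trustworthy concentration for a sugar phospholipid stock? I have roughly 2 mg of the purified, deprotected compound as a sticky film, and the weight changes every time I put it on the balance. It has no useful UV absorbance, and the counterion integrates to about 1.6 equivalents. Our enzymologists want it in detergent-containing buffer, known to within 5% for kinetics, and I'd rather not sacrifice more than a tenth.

Measure total phosphorus after digestion. It ignores water and counterion, and can reach 2 to 3%. Assuming one phosphorus and a molecular weight near 1,000, you have at most 2 micromoles, so triplicates will cost about 6%.

1. Dissolve the whole film in 1.00 mL of phosphate-free buffer, with detergent well above its critical micelle concentration. Let it hydrate, then vortex and bath-sonicate until clear. Assaying this final stock accounts for anything left on the glass.
2. Take three 20 microlitre aliquots, weighing them to check delivery. Prepare 0 to 80 nmol standards from certified phosphate solution, each containing the same amount of buffer and detergent. Use new or acid-washed glass tubes.
3. Dry them, add 0.45 mL of 4.45 M sulfuric acid and heat at 200 to 215 °C for 25 minutes in a hood. Cool, add 0.15 mL of 30% hydrogen peroxide and heat for 30 minutes more. Repeat the peroxide treatment on all tubes if any remain brown.
4. Cool, then add 3.9 mL of water, 0.5 mL of 2.5% ammonium molybdate and 0.5 mL of fresh 10% ascorbic acid, mixing each time. Heat at 100 °C for 7 minutes, cool and read at 820 nm.

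Rehearse on a known phospholipid in the same buffer, aiming for 97 to 103% recovery. Check the blank too, as some peroxide contains phosphorus stabilisers. The assay counts all phosphorus, so confirm a single phosphorus NMR peak before adding buffer.

The best alternative is quantitative proton NMR before adding detergent, which consumes nothing and is preferable if phosphorus impurities are present. Use a solvent giving sharp lines, a calibrated external reference and a delay of at least five times T1, and integrate an isolated signal such as the anomeric proton.

Freeze the stock in single-use aliquots, and give the enzymologists the detergent concentration too, since rates often depend on the lipid's mole fraction in the micelles.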